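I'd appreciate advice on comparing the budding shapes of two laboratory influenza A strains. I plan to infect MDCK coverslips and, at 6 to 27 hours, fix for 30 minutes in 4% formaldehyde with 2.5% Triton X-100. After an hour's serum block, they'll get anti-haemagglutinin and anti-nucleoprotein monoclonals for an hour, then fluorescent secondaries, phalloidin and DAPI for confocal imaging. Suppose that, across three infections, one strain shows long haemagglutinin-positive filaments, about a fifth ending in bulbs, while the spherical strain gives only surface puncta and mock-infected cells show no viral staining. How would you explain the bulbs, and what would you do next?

The step I'd weigh first is having detergent in the fixative. Triton at 2.5% is roughly 40 mM, well over a hundred times its critical micelle concentration, and it extracts lipid in seconds to minutes, while formaldehyde crosslinks over minutes to tens of minutes. You will therefore be imaging fixed protein frameworks with much of their membrane removed.

Could that manufacture the filaments? It would have to draw haemagglutinin into threads micrometres long in one strain, across three infections, while leaving only puncta on identically treated cells carrying the other. Excess detergent tends to dissolve membrane tubes, whereas viral filaments have an M1 scaffold that helps hold them together. Losing some real filaments is much more likely than creating them.

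The bulbs are less well controlled, because the spherical strain has no filament tips to deform. However, swelling a membrane blister requires a sealed bilayer, which this much Triton would remove, and I'd expect general damage to give breaks or beading along the shafts too. Discrete terminal heads on otherwise continuous filaments fit a recognised influenza form. With confocal resolution of roughly 200 to 250 nm against a filament width of 80 to 100 nm, a curled tip could occasionally pass for a bulb, so treat one fifth as approximate.

I'd read the bulbs as most likely Archetti bodies, the terminal swellings of filamentous influenza, reflecting a real difference in budding between your strains. Next, I'd grow infected cells on grids for cryo-electron tomography, to see whether the heads are enclosed, spike-covered swellings, whether M1 lines them, and whether they contain ribonucleoproteins. Your existing images can show when they appear and whether they carry nucleoprotein, while phalloidin helps distinguish cellular protrusions. Include a coverslip fixed without detergent and surface-stained for haemagglutinin to check their frequency. I'd expect both filaments and bulbs to persist.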